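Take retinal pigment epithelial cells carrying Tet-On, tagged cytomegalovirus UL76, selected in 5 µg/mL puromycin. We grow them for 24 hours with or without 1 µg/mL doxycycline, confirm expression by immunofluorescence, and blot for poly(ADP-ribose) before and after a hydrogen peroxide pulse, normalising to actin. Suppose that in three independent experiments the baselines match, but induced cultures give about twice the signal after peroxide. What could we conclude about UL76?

Let's start with what differs between our cultures. They share a cell line and selection history, but the induced ones get both UL76 and doxycycline. Could the drug alone double the signal? At 1 µg/mL, roughly 2 µM, it can slow mitochondrial translation and shift metabolism. But it would have to double the peroxide response within a day while leaving baseline untouched, and any direct effect of tetracyclines on PARP tends to be inhibitory. That makes it a less likely explanation than UL76, and we can check it with doxycycline-treated empty-vector cells.

Next, could we be delivering unequal damage? Cells consume peroxide, so if UL76 slows growth, each remaining cell gets a larger share, which actin normalisation won't correct. Over only 24 hours and a short pulse, we'd expect a modest difference, unless the induced wells are visibly sparser.

So we can reasonably conclude that inducing UL76 roughly doubles peroxide-triggered poly(ADP-ribose) accumulation in these cells, without detectably raising resting levels. We can't yet say that it activates PARP1 directly, or does this during infection. More DNA breaks, faster polymer synthesis or slower removal would all fit. We'd separate those with a comet assay and a time course, adding a PARP inhibitor after the pulse to follow decay.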